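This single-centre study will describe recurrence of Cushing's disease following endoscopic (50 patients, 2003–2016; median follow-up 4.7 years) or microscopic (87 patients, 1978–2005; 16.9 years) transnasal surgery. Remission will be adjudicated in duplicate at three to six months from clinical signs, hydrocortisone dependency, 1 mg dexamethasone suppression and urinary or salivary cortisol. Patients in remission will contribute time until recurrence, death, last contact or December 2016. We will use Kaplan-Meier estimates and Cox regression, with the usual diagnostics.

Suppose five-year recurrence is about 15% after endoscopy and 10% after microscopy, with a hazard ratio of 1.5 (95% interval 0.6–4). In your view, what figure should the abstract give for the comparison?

Let's start with what separates these groups besides the operation. One has been watched for about five years and the other for seventeen. Cushing's disease can recur after a decade, so crude recurrence proportions would flatter endoscopy. Our analysis already deals with that: Kaplan-Meier compares the groups at the same time after surgery, and Cox regression draws its comparison only from times when both have patients at risk. Five years is reasonably supported, although we can say little about late endoscopic recurrence.

Next we have calendar era. What we record is the date recurrence is detected, and detection delays cancel only if they are similar in both groups. Salivary cortisol and closer surveillance may reveal mild relapse sooner in recent patients, and duplicate adjudication of remission cannot equalize that. How much delay would matter? At roughly two percentage points of recurrence a year, older diagnoses would have to lag by two to three years on average to explain the whole gap. Some lag is plausible, so we could not attribute a difference to technique.

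But do we have a difference to attribute? If roughly 80% enter remission, we have about 40 and 70 patients, with perhaps five to seven recurrences each by five years. The gap amounts to about two endoscopic patients. Even if era moved the ratio from 1.5 to 1, our conclusion would remain that the comparison is inconclusive, and our aim is descriptive anyway.

So we give the hazard ratio as calculated, 1.5 (95% interval 0.6–4), alongside five-year Kaplan-Meier recurrence of 15% after endoscopy and 10% after microscopy, each with its interval. We state the treatment periods and follow-up, and say that no clear difference was detected between these largely successive cohorts, with an interval too wide to establish equivalence.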